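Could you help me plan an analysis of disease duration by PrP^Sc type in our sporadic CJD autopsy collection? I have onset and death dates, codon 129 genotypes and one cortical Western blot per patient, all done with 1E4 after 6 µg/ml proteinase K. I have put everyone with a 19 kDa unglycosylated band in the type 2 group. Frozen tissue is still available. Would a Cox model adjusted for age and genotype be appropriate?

It may be, but rebuild the groups first. Your light digestion lets 1E4 display 19 kDa bands from type 1 and protease-sensitive abnormal PrP, so your labels could distort the survival comparison. Too little is known to estimate an error rate.

Retest every patient across 0–100 µg/ml, with parallel 3F4 blots. Take each type from the band remaining where both reference types read correctly and non-CJD brain disappears, typically at least 50 µg/ml. Code a switch to 21 kDa as type 1, and persistent, 3F4-confirmed 19 kDa as type 2. Set aside cases retaining both bands or neither, then fit your model.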